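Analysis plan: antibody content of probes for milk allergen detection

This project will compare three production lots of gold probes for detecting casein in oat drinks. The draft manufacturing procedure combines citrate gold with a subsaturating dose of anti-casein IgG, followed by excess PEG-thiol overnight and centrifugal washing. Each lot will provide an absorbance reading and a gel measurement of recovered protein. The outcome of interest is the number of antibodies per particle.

We will attach the IgG through a sulfur-terminated PEG linker in all lots, coupling it to the protein before adding gold. Simple adsorption risks comparing three empty lanes, because prolonged thiol backfilling and washing can remove even a sparse antibody layer applied beforehand.

Sample amounts will assume roughly 50% retention with the linker. Reported loading will be measured moles of antibody divided by moles of washed particles, with blank lanes given as upper bounds. Since reports of this loss conflict, each lot will include an unmodified-IgG control processed identically.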